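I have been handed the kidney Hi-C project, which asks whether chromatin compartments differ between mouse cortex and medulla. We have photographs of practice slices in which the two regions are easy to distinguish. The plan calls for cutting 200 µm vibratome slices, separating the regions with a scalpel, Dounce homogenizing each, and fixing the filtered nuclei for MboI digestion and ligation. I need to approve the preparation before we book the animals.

Seeing thick slices and MboI in one plan makes me stop and ask what the enzyme will actually meet. When Hi-C is done inside an intact, fixed, free-floating section, digestion can be poor above about 10 µm, possibly because the enzyme moves slowly through crosslinked tissue. If we needed cells to stay in position until after ligation, I would cut at 8–10 µm and rely on fixation for strength.

Here, though, the regions are separated first and then homogenized. MboI will meet a suspension of nuclei, each surrounded by buffer, so the thickness of the original slice has no bearing on its access. Cutting thinner would actually hurt, since it would slice open many of the nuclei I want to recover whole.

I will keep the 200 µm slices and use our ordinary Hi-C protocol for isolated nuclei. As always, I will inspect the suspension for clumps and save aliquots for a gel, looking for a shorter smear after digestion and a return to high molecular weight after ligation. The plan can go ahead.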